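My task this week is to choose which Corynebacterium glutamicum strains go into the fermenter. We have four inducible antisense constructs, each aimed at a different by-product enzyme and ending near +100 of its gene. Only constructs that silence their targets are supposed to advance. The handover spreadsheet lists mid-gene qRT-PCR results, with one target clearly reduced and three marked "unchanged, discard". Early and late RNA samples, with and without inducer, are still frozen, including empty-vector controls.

My shortlist depends on whether "unchanged" really means unsilenced. Antisense can remove the RNA at its binding site and leave the middle of the message nearly untouched. These assays could therefore have me throwing out three good strains. I will hold the decision until I have measured the binding sites.

First, and above all, each gene gets a primary amplicon that crosses the edge of the antisense, from a forward primer around +20 to a reverse primer around +180. A break between them removes the template. I cannot put both inside the first 100 bases, since the antisense and plasmid would then add to the signal.

Second, I will include an amplicon around +250 to +370 and one in every later gene of the same operon. Labs disagree about local loss, and the evidence is too sparse to assume it in this species, so comparing positions is my check.

Third, I will assay each antisense using a transcribed-vector primer paired with an insert primer.

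Fourth, all assays will share random-primed cDNA from DNase-treated RNA. I need both sampling times, because fading knockdown would matter in a long fermentation.

Fifth, I will keep a separate fraction remaining for every amplicon. That is 2^(−ΔΔCt), with ΔΔCt = (target Ct − reference Ct) induced − (target Ct − reference Ct) uninduced.

Sixth, I will validate the primary pairs. Chromosome-free plasmid should be essentially negative, and inducer should do nothing in empty-vector cells. Equal parts of induced and uninduced RNA, combined before reverse transcription, should read at their linear mean. A lower reading would suggest that antisense is interfering.

Then I can choose. Strains with a validated, lasting drop across the boundary advance, even if their mid-gene signal is flat. I will flag any whose later genes also fall, since those could affect yield. Where antisense is present but nothing drops, I will test enzyme activity before discarding the strain, because translation may be blocked.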